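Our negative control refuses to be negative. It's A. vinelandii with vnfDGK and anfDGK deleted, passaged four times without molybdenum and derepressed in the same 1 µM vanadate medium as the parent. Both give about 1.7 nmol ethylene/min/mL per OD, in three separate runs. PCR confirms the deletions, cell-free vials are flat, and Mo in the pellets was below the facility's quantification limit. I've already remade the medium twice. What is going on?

Most likely it is NifDK, so this strain isn't a true negative. Starved of Mo with vanadate present, it accumulates NifDK and can match the parent's rate. It keeps the genes for making the vanadium cofactor, which NifDK may accept, though that is unproven. Ethane won't identify the protein, since both strains can give the same small fraction.

Immunoblot for NifDK, VnfK and VnfG, and omit vanadate to test whether activity depends on it.

Azotobacter also scavenges and stores Mo extremely well, so ask for the quantification limit. Your rate would need roughly 8 pmol Mo per mL per OD. If the limit is well below that, stop remaking medium. Otherwise, use plastic or acid-washed vessels and high-purity iron, sugar and phosphate, and have the stocks, including vanadate, tested for Mo.

The decisive fix is deleting nifHDK in both backgrounds, which should make the control flat. Your parent may be using Nif too. Tungstate can suppress Mo-dependent activity, but may also disturb vnf expression.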